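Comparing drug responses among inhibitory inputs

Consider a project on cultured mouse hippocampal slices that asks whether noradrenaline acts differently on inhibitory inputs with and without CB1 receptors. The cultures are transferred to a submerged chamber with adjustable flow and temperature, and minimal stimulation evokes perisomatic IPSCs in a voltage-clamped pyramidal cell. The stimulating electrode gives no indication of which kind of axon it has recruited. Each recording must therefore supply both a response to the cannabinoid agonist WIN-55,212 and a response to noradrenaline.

WIN is conventionally given last because its action is thought to be permanent in slices. This leaves the input unidentified throughout the main experiment, and it is not always necessary. In acute CA1 slices from juvenile rats, perfused at 10–12 ml/min and 32 °C, a 2-minute exposure to 1 µM depresses sensitive IPSCs by about 40%, and roughly 5 minutes of washing restores them. Whether cultured tissue behaves alike has to be tested before the order is changed.

**Set the conditions.** Use that flow and temperature, block excitation with 10 µM NBQX and 50 µM APV, and stimulate just above threshold every 10 seconds, 10–20 µm from the soma.

**Validate the washout.** In separate cultures, deliver a vehicle pulse and then the WIN pulse, wash for 5–10 minutes, and add a CB1 antagonist. Three things are required. Only WIN should cause a dip, the amplitude should recover, and the antagonist should enhance the IPSC no more than in cultures never given WIN. Dips with vehicle call for more averaging and a threshold set above them. For lingering suppression, a longer wash is the first thing to try, and persistent failure means that WIN belongs at the end.

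**Classify the input.** In a validated preparation, collect a 5-minute baseline and give one 2-minute pulse of 1 µM WIN. Do not extend it to reach a plateau. Calculate suppression as 1 − (mean during the dip / baseline mean), using windows of equal length and counting failures in both.

**Restore the baseline.** Wash without a CB1 antagonist until the amplitude holds steady at its original level. Exclude recordings in which it never does.

**Test the second drug.** Apply noradrenaline, express its effect relative to the recovered baseline, and wash it out to distinguish any inhibition from rundown. Then compare its effects between the WIN-sensitive and WIN-insensitive groups.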